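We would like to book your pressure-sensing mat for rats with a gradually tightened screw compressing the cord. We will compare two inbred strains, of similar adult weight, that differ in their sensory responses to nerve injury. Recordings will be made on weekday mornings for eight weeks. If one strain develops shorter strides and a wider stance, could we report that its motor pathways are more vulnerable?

Thanks for the details. Your groups come with a difference besides the one you want to study, and it could enter our readout. Such a difference is easily credited to the wrong source. Disease genes, for example, look unusually connected partly because they concentrate in biological functions that are unusually connected anyway.

Strain would bring pain sensitivity along much as disease status brings function. The more tender strain could be labelled vulnerable even with better surviving pathways.

That reversal can occur in compressed mice, probably because they guard their paws. We would suspect it, without assuming it, in rats on our mat. Please add filament and tail flick testing at baseline and alternate weeks, with shams of each strain. Book endpoint swimming, to minimise paw loading, and rotarod, with no earlier training that might rehabilitate the animals. Compare each strain with its own shams. Poorer performance on both would support your claim, whereas better performance with greater sensitivity would point to guarding.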